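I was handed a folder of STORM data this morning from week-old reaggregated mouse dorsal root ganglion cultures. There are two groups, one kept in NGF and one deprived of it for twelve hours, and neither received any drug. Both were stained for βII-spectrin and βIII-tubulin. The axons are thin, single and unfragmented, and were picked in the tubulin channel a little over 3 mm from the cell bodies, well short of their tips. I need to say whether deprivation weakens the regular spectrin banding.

Spectrin order and spectrin coverage can change independently, so I should think about whether one number will do. It would mislead me if these cultures had received 10 µM jasplakinolide. That treatment keeps most regions periodic while emptying some stretches of spectrin, and I would then need the stained fraction of axon length as a separate result.

But nothing here was drugged. Twelve hours without NGF disorders spectrin and leaves it in place, and these axons have not reached the stage when fragmentation opens gaps. They were also sampled distally, so the weaker banding that healthy axons may show near their cell bodies is no concern. The ordinary periodicity analysis answers the question.

I will bin the localizations at 10 nm along each axon, autocorrelate adjacent 1,900 nm segments, and average the curves for that axon. Its amplitude is the peak near 190 nm minus the trough near 95 nm. If the deprived group scores lower, I will write that withdrawal has disordered the lattice.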